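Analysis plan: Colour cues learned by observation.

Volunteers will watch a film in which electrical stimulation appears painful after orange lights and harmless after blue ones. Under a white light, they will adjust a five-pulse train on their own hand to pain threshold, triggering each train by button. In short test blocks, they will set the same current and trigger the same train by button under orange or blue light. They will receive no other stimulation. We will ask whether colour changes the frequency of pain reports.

A hasty report might dismiss frequent pain responses as an artefact of self-set thresholds. That concern applies when people calibrate a stimulus they control and then receive it unpredictably among stronger, painful trains. Here volunteers control and anticipate delivery throughout, and no stronger trains occur, so that mismatch is absent.

We will therefore test at the calibrated threshold without reducing current or pulse count. For each volunteer, we will subtract the proportion painful under blue from that under orange, and report the mean difference with its 95% confidence interval, alongside routine checks for drift.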